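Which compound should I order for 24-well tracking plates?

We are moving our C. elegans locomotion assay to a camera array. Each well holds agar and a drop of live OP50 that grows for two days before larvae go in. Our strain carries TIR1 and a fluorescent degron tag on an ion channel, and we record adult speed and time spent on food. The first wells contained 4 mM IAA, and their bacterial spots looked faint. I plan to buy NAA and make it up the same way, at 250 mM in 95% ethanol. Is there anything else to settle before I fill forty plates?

Order the potassium salt, K-NAA, and keep your IAA. At around 4 mM, both IAA and NAA from ethanol stocks tend to support poorer lawns than K-NAA dissolved in water, even though NAA and K-NAA supply the same active ion. Worms move differently when food is scarce, so your cameras could record hunger as a channel phenotype. The lawn evidence is limited and qualitative, and it does not separate ethanol from acid form, so check it in your wells.

1. Dissolve K-NAA in water at 250 mM and refrigerate it at 4°C. Add it to agar cooled to about 50°C, using 4 mL per liter for 1 mM or 16 mL for 4 mM.

2. Give each compound its own control. K-NAA needs plain agar. For IAA, multiply the stock's ethanol percentage by the final auxin concentration and divide by the stock concentration. Your controls need 0.38% ethanol at 1 mM and 1.52% at 4 mM.

3. Begin at 1 mM and image the channel at 0, 30, 60 and 120 minutes. Divide background-subtracted fluorescence in the relevant cells by the untreated mean, and increase the dose only if too much remains. Compare untreated animals with and without TIR1 too, since the receptor alone can lower a target.

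4. Before loading worms, inspect identically seeded wells containing plain agar, ethanol, IAA, K-NAA, and K-NAA plus matched ethanol. That last condition helps distinguish solvent from chemical form. If the spots differ, reduce the dose, use K-NAA or dispense equal amounts of concentrated bacteria.

5. Track a small batch on both K-NAA and IAA, including solvent controls and untagged worms. Do this even if the spots look perfect. The two auxins can give different phenotypes, and neither is consistently better, so normal movement on one would not show that the channel is dispensable.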